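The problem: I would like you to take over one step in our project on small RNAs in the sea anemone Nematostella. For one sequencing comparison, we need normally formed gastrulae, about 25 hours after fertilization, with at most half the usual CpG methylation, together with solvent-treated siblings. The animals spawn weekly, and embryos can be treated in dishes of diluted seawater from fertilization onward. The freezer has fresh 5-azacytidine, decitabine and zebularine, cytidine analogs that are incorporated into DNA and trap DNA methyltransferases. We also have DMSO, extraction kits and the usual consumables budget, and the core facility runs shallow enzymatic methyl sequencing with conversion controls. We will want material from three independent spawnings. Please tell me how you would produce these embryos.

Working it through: The tempting route is to titrate the three analogs and keep whichever dose halves methylation, so let's see whether that could deliver your embryos. Methylation falls as DNA replicates without maintenance, and cleavage provides plenty of rounds before 25 hours, so time is not the obstacle. Measurement is also fine, since shallow sequencing with conversion controls gives a good global average.

The mechanism worries me more. These drugs remove methyltransferase by attaching it covalently to DNA, so the event that lowers methylation is itself a lesion. In rapidly dividing embryos, I would expect doses that halve methylation to disrupt gastrulation, and tolerated doses to leave most methylation intact. Decitabine avoids the RNA incorporation of azacytidine, and zebularine is more stable, but neither escapes that coupling. A short pulse doesn't escape it either.

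Suppose we did get some normal gastrulae. They might simply be those that took up the least drug. Even if they were demethylated, DNA damage could change their small RNAs, and solvent-treated siblings could not distinguish that from an effect of methylation loss.

So we want to stop maintenance without making adducts. Knocking down DNMT1 requires injections and would leave maternal protein working through cleavage. A noncovalent, non-nucleoside inhibitor would reach that protein in whole dishes. I know GSK-3484862 as a commercially available DNMT1 inhibitor that demethylates mammalian cells with much less toxicity than the analogs. The enzyme is well conserved, so I think it will probably work, although uptake and potency in your embryos remain risks. It should fit a consumables budget.

I would therefore leave the analogs in the freezer and order GSK-3484862. On the first spawning after it arrives, I would treat from fertilization with roughly 1 to 50 µM at matched DMSO, score the proportion of normal gastrulae at 25 hours, and send those gastrulae for methylation sequencing. I would then use the lowest dose that comfortably halves methylation with control-like development on three independent spawnings, splitting each treated and solvent pool between methylation confirmation and small RNA extraction.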